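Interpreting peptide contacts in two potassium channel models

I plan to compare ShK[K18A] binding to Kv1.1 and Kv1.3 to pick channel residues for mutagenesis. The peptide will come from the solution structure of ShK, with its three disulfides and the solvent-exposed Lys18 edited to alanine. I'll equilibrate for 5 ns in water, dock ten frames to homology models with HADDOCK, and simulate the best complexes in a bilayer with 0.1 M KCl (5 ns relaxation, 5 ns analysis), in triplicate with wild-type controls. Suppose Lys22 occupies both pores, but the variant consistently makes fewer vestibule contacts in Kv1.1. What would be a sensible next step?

Let's first ask whether we have built the right peptide. Refolding would take microseconds or longer, so our 5 ns would miss it. But we are trimming one exposed side chain in a 35-residue peptide held by three disulfides. That probably changes stability by roughly 1 kcal/mol or less, and alanine suits helical structure, so a different fold is unlikely.

Next we can compare the timescales for contacts. Water rearranges in picoseconds, exposed side chains in roughly 0.1 to a few nanoseconds, and vestibule loops often much more slowly. Our runs therefore sample local contacts while retaining some memory of the docked pose. That prevents us from reading contact counts as affinities, but a consistent loss relative to wild type, with Lys22 still seated, is enough to nominate residues.

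We should therefore proceed to mutagenesis. We would choose Kv1.1 residues whose wild-type contacts disappear in the variant, prioritising acidic partners of Lys18 and positions that differ in Kv1.3. We would neutralise them or swap in the Kv1.3 residue, confirm that the channels function, and measure block by both peptides. If a contact matters, mutating it should shrink the K18A penalty in that double-mutant cycle.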